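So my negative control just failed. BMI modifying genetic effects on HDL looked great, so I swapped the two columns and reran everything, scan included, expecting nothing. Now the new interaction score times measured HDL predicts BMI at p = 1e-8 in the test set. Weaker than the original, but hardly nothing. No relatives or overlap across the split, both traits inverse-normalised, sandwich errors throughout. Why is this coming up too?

The swap isn't a negative control, and a real interaction would usually produce just this. If HDL contains a term g × BMI, where g is a genetic value, your reversed scan picks up g's variants. That score times measured HDL then contains roughly g² × BMI, which predicts BMI by construction. The coefficient itself is biased, so neither a clean split nor sandwich errors can help.

So the interaction may well be real, but neither run tells you which trait is the modifier. Nor does the weaker signal, since the two directions differ in noise and genetic main effects. To confirm that they are one signal, correlate the two scans' interaction z-scores across pruned variants, or the two scores in the test set. I'd expect clear agreement.

To get at direction, put HDL's additive polygenic score in the product, since it doesn't carry g × BMI. Build it in training and check that it predicts HDL. In the test set, regress BMI on its additive score, measured HDL, the interaction score, the new product and covariates. Do likewise for your original model using BMI's score, and correct for both tests.

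An interaction confined to genetically predicted BMI would favour your interpretation without proving causation, provided the reverse test has reasonable power. If both survive, modification may run both ways. If neither does, it's unresolved, because the substitution costs power.

For a proper control, simulate HDL from your real genotypes and BMI with additive genetic effects, the fitted BMI curve and realistic residual variance, but no interaction. Run replicates through the whole pipeline, inverse normalisation included, and expect about 5% to reach p below 0.05. If more do, add a BMI spline and check the transformation, because sandwich errors fix neither curvature nor scale effects. Then add a one-way interaction to check that the new test recovers its direction.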